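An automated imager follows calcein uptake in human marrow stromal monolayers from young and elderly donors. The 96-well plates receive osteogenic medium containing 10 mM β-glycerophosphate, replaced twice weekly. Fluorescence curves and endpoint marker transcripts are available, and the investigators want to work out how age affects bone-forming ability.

The phosphate here requires enzymatic release. Between feeds, free phosphate equals starting phosphate plus accumulated hydrolysis minus uptake and deposition. Hydrolysis varies with donor and culture age, and feeding restarts accumulation. Since phosphate drives deposition and shifts markers, age is entangled with dose.

Remove the hydrolysis term by substituting 3 mM sodium phosphate, pH 7.4. Fluorescence cannot establish composition, so measure calcium and phosphate colorimetrically in acid extracts. Molar ratios well below 1.63 flag probable precipitation that even infrared can miss. Laboratories disagree, so verify steady phosphate in spent medium.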